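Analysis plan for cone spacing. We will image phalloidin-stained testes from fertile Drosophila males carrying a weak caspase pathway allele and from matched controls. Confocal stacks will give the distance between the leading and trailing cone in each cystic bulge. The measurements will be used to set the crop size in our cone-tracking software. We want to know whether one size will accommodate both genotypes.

The confocal stacks are sufficient for this purpose. Tightly grouped cones become misleading when they are taken as proof of normal individualization, since even a fertile line with large bulges can have many defective cysts. Such a claim would call for electron microscopy against a control. Our output is a crop size, however, and it depends on where the cones lie, which phalloidin shows directly. It will be the same whether or not those cysts go on to finish properly.

We will measure each complex along the axis of its cyst, from the front of the leading cone to the rear of the trailing one, and also record its width. Scattered complexes will be included, because the software must capture them too. Measurements will be plotted by genotype and by male, using the same imaging settings throughout.

We will adopt a single crop size if it contains the largest complexes in both genotypes without routinely taking in their neighbors. Otherwise, each genotype will get its own setting.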